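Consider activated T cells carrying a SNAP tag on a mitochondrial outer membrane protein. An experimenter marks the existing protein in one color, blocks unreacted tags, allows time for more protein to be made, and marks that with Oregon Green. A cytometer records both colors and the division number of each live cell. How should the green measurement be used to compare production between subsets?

Begin with what produces the fluorescence. Let t be the time spent at 37°C after labeling. For a given subset,

F(t) = B(t) + cN × R(t),

where B is background, N is the new protein labeled, c is brightness per molecule, and R is the fraction of signal remaining. Subtracting the median of time-matched tag-negative cells from the subset median estimates S(t) = cN × R(t).

For subsets a and b, it follows that

Sa(t)/Sb(t) = (Na/Nb) × [Ra(t)/Rb(t)].

The measured ratio reflects new protein only when retention is equal. However, mitophagy carries labeled protein into lysosomes, where it is degraded and its dye can be quenched. In activated CD8+ cells, losses develop within roughly 30 minutes to two hours, fastest in cells with little old label. The usual half-hour warm washout thus makes those cells look like poor producers. Matching t does not match R.

Since R(0) = 1 for every subset, the procedure follows.

1. Label with 5 µM Oregon Green for 30 minutes at 37°C, alongside tag-negative and freshly blocked controls.
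2. Wash two or three times in cold buffer, spinning for five minutes at 4°C.
3. Place on ice and acquire at once. If staining does not clearly exceed both controls, wash more or use less dye.
4. Straight after labeling, return parallel aliquots to 37°C with 20 nM bafilomycin A or vehicle. Read at 30, 60 and 120 minutes. Include two hours with 1 µM CCCP as a positive control for loss.
5. Gate by division and old label. Compare S(0) for synthesis and S(t)/S(0) for retention. Dimming that bafilomycin reduces indicates clearance, although protection may be partial.

N itself still reflects earlier turnover. The supporting evidence is limited to OMP25-SNAP in recently activated mouse CD8+ cells, so elsewhere measure R first and keep the ordinary washout if it stays near one.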